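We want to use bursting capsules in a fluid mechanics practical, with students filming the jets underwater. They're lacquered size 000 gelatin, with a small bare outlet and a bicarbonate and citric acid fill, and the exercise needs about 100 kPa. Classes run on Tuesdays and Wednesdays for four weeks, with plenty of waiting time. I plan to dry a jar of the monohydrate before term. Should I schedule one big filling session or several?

Best answer: The schedule depends on that jar, because your jet is set by when a soaking plug lets go. A plug like that probably grows steadily weaker in the bath. Load it quickly and it fails while still strong, but load it slowly and a small push is enough.

Dried acid loads the gelatin outlet slowly, since the water you'd be driving off helps make gas inside the lacquer. Burst pressure drops to around two fifths of normal, even on the day of filling. No timetable would fix that, and every class would film weak jets.

Use the monohydrate undried and fill a batch each Monday, relying on low humidity to preserve it. That holds burst pressure for about three days, so don't count on it for a month. Put about 420 mg in each capsule, at 1.2 parts bicarbonate to one of acid by mass. Do the mixing, filling, gluing and foil pouching at 15–19% relative humidity, and heat-seal each day's supply separately. Stored capsules fire more slowly, so let the cameras run. Until class, keep the pouches at room temperature with no desiccant.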